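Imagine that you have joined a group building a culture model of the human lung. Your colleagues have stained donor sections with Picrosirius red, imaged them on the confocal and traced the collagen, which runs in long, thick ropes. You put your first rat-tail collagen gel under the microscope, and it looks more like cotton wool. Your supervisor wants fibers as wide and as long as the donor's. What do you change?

Some of you will suggest the cold room. Gelling at 4 °C does enlarge fibers, but you can expect to get further by taking away the collagen's space. Crowd it with polyethylene glycol, or PEG, and remember two numbers: 8 kilodaltons and 100% fractional volume occupancy.

Your concentration in mg/mL is occupancy, as a fraction, times molar mass in g/mol, divided by the product of 2.52 and the cubed hydrodynamic radius in nanometers. A radius of 2.5 gives you about 200. Make double that in PBS, combine it with an equal volume of neutralized 2.25 mg/mL collagen, allow an hour at 37 °C, and wash twice.

Would a bigger polymer make bigger ropes? At the same occupancy you actually get shorter, thinner ones, perhaps because the solution is more viscous. With none at all, you get the finest fibers, your cotton wool.

Support for this is still slim, so bracket the concentration and trace your gels just as you traced the lung. Measure stiffness too, because bundled gels can be severalfold stiffer, and your cells may respond to that.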